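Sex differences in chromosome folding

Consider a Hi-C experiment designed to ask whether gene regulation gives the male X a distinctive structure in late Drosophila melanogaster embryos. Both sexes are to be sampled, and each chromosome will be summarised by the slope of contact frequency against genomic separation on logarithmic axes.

A quick analysis would present the shallower male X slope as proof that dosage compensation alters folding. The shift, about 0.1, persists at matched coverage, but this chromosome also lacks a paired homolog, which probably contributes.

Equalise coverage, then fit slopes over 50–375 kb within active and inactive chromatin, since activity itself slows decay. Compare each male X value with its female X and autosomal counterparts. Attribute a shift shared by both states only after an experiment has altered pairing alone or compensation alone.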